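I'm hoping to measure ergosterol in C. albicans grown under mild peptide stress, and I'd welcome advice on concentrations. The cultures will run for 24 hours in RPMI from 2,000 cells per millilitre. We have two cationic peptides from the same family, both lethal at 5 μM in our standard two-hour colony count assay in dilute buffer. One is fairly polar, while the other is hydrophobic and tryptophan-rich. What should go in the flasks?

Killing figures like yours come from briefly exposing many cells with little salt present. Your flasks add salt, which weakens peptides unequally, but also have fewer cells and longer exposure, which favour inhibition. Matching buffer values therefore don't justify matching doses. For the probably salt-tolerant tryptophan peptide, these effects may cancel, so go below 5 μM, to 1.25 to 2.5 μM. For the polar one, multiply by 8 to 15, giving 40 to 75 μM. Both ranges are extrapolations. Before extracting, use parallel dilutions to confirm slowed but substantial growth and largely intact membranes.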